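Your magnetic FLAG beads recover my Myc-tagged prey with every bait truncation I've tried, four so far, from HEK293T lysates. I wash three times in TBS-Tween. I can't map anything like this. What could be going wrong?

Most likely the prey is binding the beads or antibody independently of your bait. Run lysate containing only prey alongside an unrelated FLAG protein and your full-length bait, with prey in each.

1. If prey appears without bait, it is sticking or aggregating, and TBS-Tween is a mild wash. Transfect a quarter as much prey DNA, clear lysates at 16,000 g or more for 15 minutes and bind for one hour at 4°C. Wash five times with 300 mM NaCl and 0.5% NP-40 in Tris buffer, changing tubes at the last wash. Elute with 150 µg/ml 3xFLAG peptide to leave much of the background behind.

2. If both negative controls are clean, check whether all four truncations share a region, which could be your binding site. Test that region alone and delete it from the full-length bait.

3. If nonoverlapping fragments bind, they may be misfolded, bridged by nucleic acid or pairing with endogenous bait. Cut at predicted domain boundaries and try Benzonase with 2 mM magnesium chloride.

If the band is near 25 or 50 kDa, include an IP from untransfected cells, since it could be antibody chain. Directly conjugated anti-Myc HRP solves that.

Should background persist, pull down through Myc and blot for FLAG. Resume mapping once full-length binding clearly exceeds both controls.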